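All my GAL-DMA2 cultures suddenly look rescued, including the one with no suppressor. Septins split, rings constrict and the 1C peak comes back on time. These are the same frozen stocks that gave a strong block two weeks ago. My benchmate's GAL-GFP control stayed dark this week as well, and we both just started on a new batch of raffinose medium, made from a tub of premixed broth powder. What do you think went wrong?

The new medium almost certainly contains glucose, most likely because the powder is YPD or a complete SD mix rather than a sugar-free base. Glucose represses the GAL promoter even with galactose present, which explains both the dark GFP and your apparent rescue. Your frozen stocks should be fine.

Read the tub's label for dextrose, then dip a glucose test strip in the medium before adding galactose. If the base is sugar-free, test the raffinose stock, which can be contaminated, mislabelled or partly hydrolysed by autoclaving. The other candidate is a bad shared galactose stock.

Remake the medium from 1% yeast extract and 2% peptone, or yeast nitrogen base plus supplements, and add filter-sterilized raffinose to 2% after autoclaving. Grow fresh overnight precultures in it, since repression lingers, then induce with your usual galactose concentration, typically 1 to 2%. Adding extra galactose to the suspect batch won't help.

Before another time course, induce the GAL-GFP strain in both the suspect and remade media for two to three hours. If only the remade medium gives signal, you have your answer. If both stay dark, borrow working galactose and raffinose and swap them one at a time.

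Treat this week's runs as uninduced, and warn anyone else using that tub.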